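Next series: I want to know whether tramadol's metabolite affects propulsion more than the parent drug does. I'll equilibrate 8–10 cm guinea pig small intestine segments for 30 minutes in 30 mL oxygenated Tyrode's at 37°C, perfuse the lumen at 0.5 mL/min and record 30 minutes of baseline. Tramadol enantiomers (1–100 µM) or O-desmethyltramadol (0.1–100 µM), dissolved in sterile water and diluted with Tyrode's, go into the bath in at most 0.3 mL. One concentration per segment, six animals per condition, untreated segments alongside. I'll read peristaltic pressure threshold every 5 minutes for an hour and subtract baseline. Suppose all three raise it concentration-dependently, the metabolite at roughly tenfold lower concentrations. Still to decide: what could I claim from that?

Luminal filling distends the segment until the enteric reflex fires, so a higher pressure threshold means that peristalsis is harder to trigger. With no liver in the preparation, conversion of tramadol to its metabolite should be negligible, and each response belongs to the compound added. Using one concentration per segment avoids carryover, and the untreated segments track drift.

Those controls get no vehicle, but the addition is at most 1% of the bath volume and contains only water and Tyrode's. That is too little to move the threshold appreciably, and it could not explain a tenfold separation between compounds delivered in the same way.

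I could therefore claim that both tramadol enantiomers and O-desmethyltramadol inhibit peristalsis by acting directly on the gut wall, and that the metabolite is roughly ten times as potent in isolated guinea pig small intestine. I'll report the concentrations giving equal rises in threshold, with confidence intervals and the animal as the unit. The metabolite would be a plausible contributor to tramadol's slowing of the gut, with its share in vivo depending on the concentrations reached.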